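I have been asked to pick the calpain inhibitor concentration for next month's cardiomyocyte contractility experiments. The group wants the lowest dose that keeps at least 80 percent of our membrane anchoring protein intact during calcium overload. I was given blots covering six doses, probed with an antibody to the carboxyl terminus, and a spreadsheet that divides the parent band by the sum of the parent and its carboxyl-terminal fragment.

My choice rests on whether 80 percent of the signal means 80 percent of the molecules. Both forms have the epitope, but the antibody could still see one far better. If it underreads the fragment, I will choose too little inhibitor. If it overreads it, I will choose too much. Renormalizing to a loading control would change neither error.

I cannot borrow a correction, since the evidence for such bias is narrow and qualitative. I will partly digest purified protein, verify the fragment by mass spectrometry, and run matching dilutions for Coomassie and our blot. From linear readings, each form gets a factor r, equal to blot intensity times sequence mass divided by stain intensity.

With P and F as the parent and fragment signals, the spreadsheet formula becomes 100 × (P/rP)/(P/rP + F/rF).

I also need to spike digest into denatured cardiomyocyte lysate. That checks the factors and tells me whether a lane with no visible fragment could conceal 20 percent cleavage. If it could, I need a different antibody. Otherwise, I will take the lowest dose whose corrected value clears the target.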